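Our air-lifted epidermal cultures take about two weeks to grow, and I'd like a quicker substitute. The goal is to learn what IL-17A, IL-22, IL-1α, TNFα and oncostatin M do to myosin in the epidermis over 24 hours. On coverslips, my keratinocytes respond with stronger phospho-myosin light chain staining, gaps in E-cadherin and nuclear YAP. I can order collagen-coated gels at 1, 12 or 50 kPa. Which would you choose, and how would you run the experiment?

Most people would pick the gel nearest to skin stiffness and trust whatever persists on it. You would probably see increased phosphorylation on all three, although stratified epidermis tends to lose it over the same 24 hours. Cells on any gel remain attached to matrix, while suprabasal cells hold on to each other, which may explain the disagreement.

Grow the air-lifted cultures for this question.

1. Dose tissues and coverslips together with 10 ng/mL of each cytokine, keeping untreated partners.
2. Establish where untreated tissue carries monophosphorylated light chain (Ser19, typically basal) and diphosphorylated light chain (Thr18/Ser19, typically at suprabasal borders).
3. Normalize background-corrected means to each model's own control, and inspect every layer. Anticipate two weaker signals and discontinuous borders in tissue.
4. Use tissue CCL20 induction and the coverslip increase to show that dosing worked.

Monolayers remain useful for junction disruption and YAP entry, which recur in tissue without signifying more myosin phosphorylation. Because the opposing responses are documented mainly in one immortalized line, run a small pilot with your own cells first.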